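Summing can hide a change by dilution or by cancellation. In trypanosomes, some faults in ending transcription produce peaks of antisense RNA among molecules with poly(A) tails. Sequencing a broader RNA pool misses them, probably because unchanged molecules vastly outnumber the responders.

Cancellation occurs in seedlings transferred to fluridone, an inhibitor of pigment synthesis. Side roots multiply along the existing root but become scarce on later growth, so the overall count may hardly alter.

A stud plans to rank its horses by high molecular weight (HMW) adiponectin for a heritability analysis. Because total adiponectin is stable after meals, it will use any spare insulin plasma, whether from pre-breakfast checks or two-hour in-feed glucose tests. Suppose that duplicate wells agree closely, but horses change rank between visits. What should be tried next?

The samples are considered interchangeable on the strength of a sum, which can stay level while its terms shift. Total adiponectin resembles the broad RNA pool or overall root count, and HMW the portion that responds. Differences in feeding would then add scatter and make the trait seem less heritable.

The glucose test in fact raises HMW adiponectin by roughly 20–50% within two hours, unevenly among animals and by an unknown route. Post-test and resting values must therefore never share a ranking. Sort the tubes by time relative to feeding, and replace post-test ones with stored pre-meal plasma. Where none exists, resample before any glucose meal, after at least three hours without hay or concentrates, and see whether the ranks then agree.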